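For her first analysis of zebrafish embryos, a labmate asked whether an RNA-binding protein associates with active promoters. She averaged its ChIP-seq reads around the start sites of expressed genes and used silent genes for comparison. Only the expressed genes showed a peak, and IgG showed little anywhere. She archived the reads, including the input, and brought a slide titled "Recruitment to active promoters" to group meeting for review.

That title may mistake easily recovered DNA for bound protein. Accessible regions can yield two to three times as much DNA before immunoprecipitation. Silent promoters need not share that property, a thin IgG library can miss it, and correcting mappability will not remove it.

She should retrieve the matched input, process it like the ChIP, and display both at each promoter class. For every bin, she should divide the ChIP/input ratio at expressed genes by that at silent genes and apply Fisher's exact test to the four underlying counts. Shuffling promoter labels, with each promoter's counts kept together, will show whether her threshold is too lenient. A quotient near one means nothing is detectable beyond input.

A larger quotient would still leave the title unproven, because active promoters sometimes show enrichment when the target is absent. She should rule out a local fall in input, then show that the peak disappears with the same antibody in knockout embryos lacking the protein, or verify occupancy by an independent assay.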